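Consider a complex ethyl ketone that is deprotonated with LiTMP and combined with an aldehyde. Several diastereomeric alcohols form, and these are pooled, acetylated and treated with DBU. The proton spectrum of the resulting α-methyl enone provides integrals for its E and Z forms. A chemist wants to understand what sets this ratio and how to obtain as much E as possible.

Most people would first increase the DBU or extend the elimination, expecting the more stable alkene to take over. That requires the products to equilibrate or all the adducts to converge, and neither is assured.

Suppose instead that diastereomer i makes up a fraction xᵢ of the pool and gives E with probability pᵢ. With complete conversion and equal recovery, the E fraction is Σxᵢpᵢ. If the pᵢ values differ, anything that shifts the pool can shift the alkene ratio. Warming the enolate could do so by altering its geometry or aggregation. This explanation is unproven, but the practical risk is roughly 3:1 E/Z after enolization above −30 °C.

The control therefore belongs at the start. Enolize with 2 equivalents of LiTMP in THF for 30 minutes at −78 °C, followed by 20 minutes at an internal −50 °C. Restore −78 °C before introducing the aldehyde.

After acetylation and elimination, calculate E/(E + Z) from the crude β-vinyl integrals. Support comes from a narrow class of ketones, so test a new one by varying only enolization temperature and completing all three reactions.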